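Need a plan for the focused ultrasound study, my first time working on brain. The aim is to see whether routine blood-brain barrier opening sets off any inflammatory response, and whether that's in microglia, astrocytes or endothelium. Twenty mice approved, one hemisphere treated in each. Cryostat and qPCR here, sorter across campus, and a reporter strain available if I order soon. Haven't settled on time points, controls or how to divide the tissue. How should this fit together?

I'd use sections to identify the cells and qPCR to size the response. Skip the reporter, which may miss mild activation, and save sorting for a follow-up, since dissociation itself activates glia.

1. Use two mice to confirm targeting and opening with Evans blue at your routine settings.

2. Treat five each for 6 h and 24 h, and four for 72 h, covering early transcription and later glial changes.

3. Keep four shams, given anaesthetic and microbubbles without ultrasound, for 6 h. The opposite hemisphere is each animal's paired control, and shams reveal any spillover.

4. Give everyone fixable fluorescent dextran straight after treatment to mark the opening. Perfuse with cold PBS and freeze brains whole, nicking the untreated side.

5. Cut coronally through the focus, alternating 14 µm sections with thick slices for punches. Whole hemispheres would dilute the signal.

6. Run qPCR for Ccl2, Tnf, Il1b, Icam1, Sele and Gfap. Follow the best hits by RNAscope with Hexb for microglia, Aldh1l1 for astrocytes and Pecam1 for endothelium.

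Check adjacent sections by H&E for bleeding, and keep microbubble dose and handling constant, because both affect the response. If RNAscope is too costly, postfix sections and stain for p65 with PU.1, SOX9 and CD31, testing the antibodies on your pilot brains first.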